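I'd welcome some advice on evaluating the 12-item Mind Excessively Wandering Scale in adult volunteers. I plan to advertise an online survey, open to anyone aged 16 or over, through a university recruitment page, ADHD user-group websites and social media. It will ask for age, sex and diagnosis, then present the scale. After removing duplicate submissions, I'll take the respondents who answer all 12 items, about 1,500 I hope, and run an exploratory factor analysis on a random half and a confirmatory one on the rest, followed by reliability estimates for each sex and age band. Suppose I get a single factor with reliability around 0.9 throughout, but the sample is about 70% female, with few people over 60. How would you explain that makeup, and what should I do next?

I'd start with who sees the advert and chooses to respond. University pages and social media reach mostly younger adults, and women commonly volunteer for psychological surveys more often than men. If the audience were roughly 60% female and women were one and a half times as likely to respond, I'd already expect about 69% women.

I also wonder whether requiring all 12 answers could create the skew, if men or older people give up more often. To turn an evenly split intake into 70% women, men would have to finish at only about 43% of the female rate, say 39% against 90%. Yet this scale takes roughly two minutes, leaving little time for patience to run out. A more plausible gap, perhaps 85% against 90%, moves the female share by only about one and a half percentage points. Likewise, most older starters would have to drop out to explain their scarcity. I'd dismiss this as the main cause, and because demographics come first, a comparison of completers and non-completers can readily confirm that.

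What does run short is information about older people. About 450 men and 1,050 women are ample for comparing the sexes, but if only around 50 respondents are over 60, their reliability estimate will be less precise and a separate factor model will be shaky.

I'd explain the makeup as ordinary recruitment reach and self-selection, and accept the single factor and high internal consistency for the population sampled. Next I'd test measurement invariance across sex, diagnosis and the adequately filled age bands, since similar reliabilities alone don't establish that scores are comparable. I'd report the recruitment routes and exclusions, avoid presenting the means as population norms, and recruit older adults directly if I wanted the conclusions to extend to them.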